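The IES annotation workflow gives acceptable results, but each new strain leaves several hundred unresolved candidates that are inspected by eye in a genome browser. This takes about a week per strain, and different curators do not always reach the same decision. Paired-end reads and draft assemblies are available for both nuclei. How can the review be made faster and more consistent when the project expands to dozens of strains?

Turn the curators' judgement into explicit rules applied by a script, and review only the borderline cases. Start by having two curators independently label about 200 candidates and record their reasons. Their disagreements show which rules need defining.

For each candidate, build the retained and excised sequences with about 500 bp of flank and realign both libraries to them, keeping the rest of the genome as a decoy. Record support for both germline boundaries and the somatic junction, mapping quality, relative depth and assembly agreement. Left-align the boundaries first, since equivalent placements cause needless disputes.

If your IESs are precisely excised at TAs, some rejected or read-only candidates may be two IESs a few retained bases apart, aligned as one. Have the script test whether two TA-bounded deletions of plausible length restore the somatic sequence exactly, and confirm with reads spanning the spacer and outer junctions.

As a starting point, accept candidates with at least five independent fragments across each junction, mapping quality of 30 or more, and the boundary features expected for your species. Tune this on half the labelled set and test on the rest. Leave low coverage and collapsed repeats as unresolved, because inspection rarely rescues them.

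Cluster candidates across strains by their flanks, so each locus is curated once and then genotyped everywhere. Present the remainder as standard IGV batch snapshots with fixed reason codes, and audit about 5% of automatic calls.

If the queue stays long, train a random forest on the accumulated decisions, testing on held-out strains. If it is mostly repeats, long germline reads from a few strains are the better investment.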